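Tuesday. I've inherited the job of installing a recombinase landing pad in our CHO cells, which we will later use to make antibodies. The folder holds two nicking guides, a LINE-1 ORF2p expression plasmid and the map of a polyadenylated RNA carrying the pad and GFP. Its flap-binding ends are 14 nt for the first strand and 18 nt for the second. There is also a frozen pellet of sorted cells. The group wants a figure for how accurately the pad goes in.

One figure won't do, since averaging would hide the weaker end. ORF2p is drawn to poly(A) and accepts imperfect primers, so my first flap may start copying on the tail. With so short a site, that junction could be only half clean while its partner tops 95%. GFP would be expressed either way.

I therefore need two amplicons, each scored as indel-free reads over all quality-passing reads, plus a fresh transfection as a repeat. I'll cut gels and set windows generously, keeping products tens of bases longer or 80 bp shorter. Then I'll compare frequent errors with the full transcript. Sequence from between the first-strand site and the tail, perhaps with an A/T run or a duplicated site, points to tail priming. I'll log deletions apart.

I should order a version with 30 nt ends now. That might give around four clean reads in five without hurting yield, while 50 nt would probably reduce insertion. Those expectations rest on limited human-cell evidence, so I'll measure yield and both junctions in CHO, then run long reads across the pad.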